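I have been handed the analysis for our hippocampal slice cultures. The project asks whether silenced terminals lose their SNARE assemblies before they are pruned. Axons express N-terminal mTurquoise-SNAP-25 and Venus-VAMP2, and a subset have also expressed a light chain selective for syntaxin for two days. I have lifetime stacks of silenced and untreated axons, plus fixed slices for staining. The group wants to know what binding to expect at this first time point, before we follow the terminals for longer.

First I need the bouton-minus-shaft difference in untreated axons, because that is roughly where freshly silenced boutons should sit. Expecting zero would make ordinary terminals look as though they had escaped cleavage.

My reasoning is that these tags see two pools. Cis complexes left by fusion spread over boutons and shafts, and should have nearly cleared by now. The bouton-specific signal survives, since SNAP-25 and VAMP2 can remain close without syntaxin. Binary complexes promoted by the active zone are the likely explanation, though I cannot exclude tethering.

Here is how I will get the numbers.

1. I will fit two exponentials, near 0.5 and 3.5 ns. Unless the fit handles incomplete decay, I will multiply each amplitude by 1 − exp(−T/τ), with T the pulse interval and τ that component's lifetime. The fast share of the total, A1, is the bound fraction.
2. I will compare only axons with near-endogenous acceptor levels, calibrated by staining, because extra Venus raises A1.
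3. For each untreated bouton, I will subtract A1 in the adjacent shaft. That requires equilibrated cis complexes and a reference stretch free of docked vesicles.
4. I will request slices with C-terminally tagged syntaxin and VAMP2, which report cis alone. Boutons and shafts should match, and total minus cis should roughly reproduce my difference.
5. I will compare silenced boutons with that difference. Cortical cultures would suggest something in the low to middle teens as a percentage, but our slices need their own measurement.
6. Before suspecting poor cleavage, I will check for syntaxin loss and near-background shafts. A syntaxin/syntaxin pair should show negligible binding if crowding is unimportant.

I will tell the group to expect hotspots on dim shafts, and that these do not indicate an ability to release. Any later loss before pruning must be measured from that starting level.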